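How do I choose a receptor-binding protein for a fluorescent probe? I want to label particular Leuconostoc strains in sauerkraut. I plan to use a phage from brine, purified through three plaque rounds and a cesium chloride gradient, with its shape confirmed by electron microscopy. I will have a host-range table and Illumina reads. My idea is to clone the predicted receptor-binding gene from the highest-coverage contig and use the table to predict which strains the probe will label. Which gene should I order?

Count the genomes in your stock before ordering any gene. Your prediction assumes that the contig and the host range belong to the same phage. Yet two dissimilar genomes can persist through your purification steps behind identical-looking particles. This is known from one cyanophage stock, and its frequency and reach to other hosts are unknown, so test yours.

Use reads from nuclease-treated, purified particles of the stock behind the table. Assemble all clean reads de novo and examine every viral contig, counting complete genomes with their own terminase and structural genes. Map the reads back to look for unmapped viral reads or consistently mixed bases.

If there are several genomes, test single-plaque lysates and uninfected Leuconostoc with PCR specific to each. A plaque with one marker is worth regrowing and resequencing, though separation is not assured. While the genomes remain together, the table describes the stock, and high coverage cannot tell you which member lyses which strain.

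If one genome explains the viral reads without consistently mixed bases, order its candidate gene. Otherwise, do not predict any one protein's targets from that table.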